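Can the way you cut a tissue decide what it seems able to do? In chick retina prepared for electrical recording, a sharp corner tends to launch a wave of electrical disturbance that can silence light responses across the piece. The trigger is probably slight mechanical injury, so experimenters cut rounded outlines. The wider hazard is that a reaction to preparation gets recorded as a property of the specimen.

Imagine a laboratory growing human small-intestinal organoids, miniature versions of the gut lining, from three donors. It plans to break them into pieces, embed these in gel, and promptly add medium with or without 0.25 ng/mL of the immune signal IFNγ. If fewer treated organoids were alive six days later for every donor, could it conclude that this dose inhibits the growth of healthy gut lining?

The test would begin on material that had only just been torn apart. Cells respond to force quickly, and their performance soon afterwards can understate their usual abilities. The broken pieces are like the cut retina, and the low count like its silence. Here, though, the injury might show only when IFNγ is present, leaving untreated controls reassuringly healthy. Three donors could simply repeat the same bias, so the conclusion would be premature.

In mouse intestinal organoids, this very dose reduces establishment when added immediately after disruption, yet doesn't after a 90-minute rest. For human tissue that is grounds for suspicion, and the recovery time needs its own test. Since fragmentation is part of the method, vary the timing. Compare immediate dosing with dosing after 90 minutes and 24 hours in cytokine-free medium, each with an untreated control. Keep every exposure to four days, because five can deplete stem cells in mouse cultures. Divide viable organoids by fragments seeded. If only immediate dosing causes loss, use a delayed schedule to study growth.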